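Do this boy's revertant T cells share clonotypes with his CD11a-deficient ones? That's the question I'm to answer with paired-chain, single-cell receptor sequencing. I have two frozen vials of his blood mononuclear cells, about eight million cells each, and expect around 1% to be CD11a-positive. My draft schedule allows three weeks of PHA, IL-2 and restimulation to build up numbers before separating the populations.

I must sort straight after thawing, before anything grows. Expansion like this leaves no detectable LFA-1-positive population, so I'd lose half my comparison. The idea that revertants won't divide with PHA has only scattered observations behind it, and a five-day division-dye test could check it, but sequencing needs no division anyway. One vial should hold around 80,000 positives before losses, which is workable. I'll collect those alongside CD11a-negative memory T cells of matching subsets and load both that day. The three weeks of culture come off the schedule.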